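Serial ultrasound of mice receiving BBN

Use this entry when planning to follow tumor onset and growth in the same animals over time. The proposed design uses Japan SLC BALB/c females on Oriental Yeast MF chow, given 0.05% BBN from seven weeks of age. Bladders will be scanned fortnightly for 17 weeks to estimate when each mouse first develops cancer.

1. Extend each scan to both kidneys and the ureteral regions. Cancer in these mice is mainly invasive disease of the renal pelvis or ureter, so a clear bladder says little.
2. Keep and log the same chow. Purified AIN-93G with no added alanine suppresses upper tract cancer through 17 weeks without preventing bladder cancer.
3. Start with a small group, recording weight and drinking, to confirm the pattern here. Up to roughly a third may die unexpectedly, with upper tract cancer the likeliest cause.
4. Section both pelves, both whole ureters and the bladder at decline, death or week 17. Tumors are frequently one-sided, and dilation on a scan doesn't prove malignancy.
5. Count unexamined mice first as negative, then as positive, so that the incidence range reflects the losses.

Why does the site depend on feed? Nobody knows yet. The purified diet alters gut bacteria and reduces inflammatory gene expression in the upper tract, but neither change has been shown to cause the protection. Image the whole tract in these females, and order C57BL/6J males for bladder-only imaging.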